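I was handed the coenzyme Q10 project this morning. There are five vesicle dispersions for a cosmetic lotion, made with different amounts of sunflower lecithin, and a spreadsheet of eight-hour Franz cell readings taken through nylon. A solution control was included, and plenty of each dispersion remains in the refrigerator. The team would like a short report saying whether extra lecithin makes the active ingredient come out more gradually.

A quick report could credit lecithin with a slowdown that the nylon caused. I am tempted to lean on the control, but vesicles lodging on the filter would only make the solution look more reassuringly fast by comparison. Repeating just the solution on another filter would miss this too.

I therefore need all five dispersions on nylon and on PTFE of the same pore size, about six times each, plus a matched solution. The highest-lecithin sample is the one I must not skip. I will presoak both materials and make sure our receptor actually wets PTFE.

I want three numbers per cell. The root-time slope of cumulative release gives my rate, and its horizontal intercept, squared, gives my lag. For retention, I will snip up the filter, sonicate it for 15 minutes in ethanol and assay the Q10.

If nylon runs slower, starts later and keeps more as lecithin rises, I will abandon it. I cannot assume PTFE wins, since the evidence for it is narrow. I will also look for receptor lipid in case vesicles get through.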